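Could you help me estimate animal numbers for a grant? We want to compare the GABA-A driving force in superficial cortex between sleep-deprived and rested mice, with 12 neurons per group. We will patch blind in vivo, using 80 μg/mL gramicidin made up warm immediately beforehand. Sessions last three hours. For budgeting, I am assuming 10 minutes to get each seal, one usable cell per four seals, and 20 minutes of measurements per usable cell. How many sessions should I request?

Most people would begin by borrowing the slice allowance of up to an hour for perforation. That would inflate your request, because with your solution, usable patches in vivo open in about 10 minutes. Those whose series resistance still tops 100 MΩ then reportedly never deliver.

Build the budget around a stopping rule. Start a clock at each seal and track resistance every minute with −10 mV steps (MΩ = 10 / peak nA). Record when it stabilizes below 100 MΩ, and replace the pipette if it is still higher at minute 10.

On your assumptions, each usable neuron then costs 40 minutes of searching, 40 of waiting, and 20 of recording, or 100 altogether. Twenty-four neurons need about 14 sessions. Holding the three failures for an hour each would raise that to 250 minutes per neuron and about 34 sessions.

Add a margin for ruptures, and check that each group has enough mice for your statistics. Since the cutoff has not been formally tested, plot resistance over time in your first sessions, failures included, and revise the estimate accordingly.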